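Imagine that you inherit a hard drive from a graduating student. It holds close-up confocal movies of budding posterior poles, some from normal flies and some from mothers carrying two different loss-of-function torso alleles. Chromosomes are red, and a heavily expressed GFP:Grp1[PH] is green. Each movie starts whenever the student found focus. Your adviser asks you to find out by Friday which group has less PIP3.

Don't rank them by their glow. With this much probe, losing Torso can leave the pole bright over an even larger area, perhaps because the probe settles for other lipids. Ask instead how bright each bud's rim is relative to its own cytoplasm: mean membrane over mean cytoplasm, averaged to one number per embryo per frame. Then reset every movie's clock so that cycle 10 metaphase is zero. Plot from minus 300 seconds and test at zero, because at minus 150 the groups may look alike. That timing has only modest support, so show the full traces.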